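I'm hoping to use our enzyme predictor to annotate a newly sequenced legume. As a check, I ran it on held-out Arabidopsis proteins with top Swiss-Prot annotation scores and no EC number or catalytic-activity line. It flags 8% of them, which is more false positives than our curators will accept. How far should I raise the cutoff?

Leave the cutoff until you have checked those negatives, because even thoroughly annotated entries may record catalysis only in other fields. With predictions hidden, use names, families, Gene Ontology terms and cautions to grade every negative as enzyme, likely enzyme, uncertain or supported nonenzyme. Then compare the fractions flagged. Calls concentrated in the first two grades suggest wrong labels, and a higher cutoff could discard real enzymes. Calls on supported nonenzymes are probably model errors. Report that group's rate beside the 8%, both with and without the uncertain proteins.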